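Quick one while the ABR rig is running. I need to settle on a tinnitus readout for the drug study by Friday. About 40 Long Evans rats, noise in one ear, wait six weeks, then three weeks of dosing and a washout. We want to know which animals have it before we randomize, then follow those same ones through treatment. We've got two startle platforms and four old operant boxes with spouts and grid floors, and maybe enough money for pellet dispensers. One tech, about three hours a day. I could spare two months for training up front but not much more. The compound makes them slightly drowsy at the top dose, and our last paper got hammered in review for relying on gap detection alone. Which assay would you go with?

I would use a two-choice operant task, in which rats choose one side for tinnitus-like narrowband noise and another for silence, and buy the pellet dispensers. Tinnitus appears as choosing the narrowband side in silence. This gives you individual classification and repeated testing, and a drowsy rat mostly slows down or omits trials. In lick suppression, drowsiness reduces licking and can look like a cure.

Each box will need a speaker and two response ports, ideally with a central poke to start trials. Train several narrowband frequencies to one side, and silence plus amplitude-modulated noise to the other, varying levels around 60 dB SPL. Aim for at least 85 percent correct, then thin rewards to about 70 percent of correct trials. After exposure, leave silent trials unrewarded and unpunished so that you don't train away the tinnitus report. Maintain the task with sound trials during the six-week wait.

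Throughput is the catch. Forty rats in four boxes means ten runs, or about five hours at 30 minutes including changeover. Your tech can manage roughly 20 rats daily, and training may take the full two months, so run two staggered cohorts with every treatment represented in each. Start a few rats immediately to check the learning rate.

Keep about eight as shams, and classify exposed rats over five sessions against their own baseline and the sham range. If roughly half develop tinnitus, you will have only about 16 to randomize, so favor vehicle against one dose. Dose the shams too, test at a fixed time after dosing, and track latency, omissions and sound accuracy to detect sedation or side bias. Add ABRs, with gap detection as supporting evidence only.

If the conversion or staggering is impossible, use conditioned lick suppression in your existing boxes. It trains faster, but needs shams to track drift and a dose that leaves licking during sound unchanged. In that task, keep the same mild, intermittent shock (at most half of silent licks, ten shocks per session) from final training through washout, or extinction will make even shams look positive. Tinnitus-like licking can survive this, but relearning could mimic recovery, so judge the drug against vehicle.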